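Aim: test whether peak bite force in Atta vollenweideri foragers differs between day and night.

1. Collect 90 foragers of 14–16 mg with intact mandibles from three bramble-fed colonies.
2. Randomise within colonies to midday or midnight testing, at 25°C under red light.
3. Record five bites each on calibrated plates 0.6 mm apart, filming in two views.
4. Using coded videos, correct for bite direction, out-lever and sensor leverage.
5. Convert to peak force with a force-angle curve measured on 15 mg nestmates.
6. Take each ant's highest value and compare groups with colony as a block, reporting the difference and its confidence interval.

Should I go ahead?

Red light is the first thing I question, because it may do more than let the experimenter see. Ants are relatively insensitive to it, though not necessarily blind, and midday animals may experience the transfer as sudden dusk. Still, a brief test is unlikely to reset their daily rhythm, and using the same lighting and temperature avoids confusing time of day with immediate test conditions.

The plates also do more than register force, since they set how far the mandibles open and therefore the length of the closer muscle. A 0.6 mm spacing may not put that muscle at its optimum. However, the ants span only 14–16 mg, their geometry is filmed, and the force-angle curve comes from nestmates of matching size. Any remaining conversion error should scale both groups similarly and is unlikely to create a difference.

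Holding an ant at the sensor provokes defensive biting, which could mask a daily change in willingness to bite. That would matter for a study of spontaneous cutting, but it helps when the aim is peak force. Five bites might cause fatigue, or the hard plates might discourage later attempts, yet taking the highest value from equal numbers of bites limits both effects. Bramble can wear mandibles, but the diet is shared, damaged animals are excluded, and the out-lever is measured.

Finally, I wonder whether different workers forage by day and by night. Randomising one collected pool within colonies removes that source of confounding, so the comparison concerns testing time in comparable foragers, which fits the aim.

I would go ahead as planned. I am fairly confident that these steps carry little risk of creating or hiding a meaningful difference in peak force, and the confidence interval will show how large an effect remains plausible.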